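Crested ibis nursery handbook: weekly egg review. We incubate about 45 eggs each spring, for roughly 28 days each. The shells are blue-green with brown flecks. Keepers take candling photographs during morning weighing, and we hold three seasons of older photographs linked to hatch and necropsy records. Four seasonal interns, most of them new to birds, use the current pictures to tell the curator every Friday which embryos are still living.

Base each call on the sharpness of the air-cell boundary at the blunt end, and do not require visible vessels. In ibis photographs, vessels tend to show only around the third week, and blood rings may never be apparent. Using the chicken rule would put healthy eggs on the dead list.

1. Photograph both ends, and give interns known-status references for each age, since the picture changes as the embryo grows.

2. Print this on the sheet: "Find the bright air space at the blunt end. Write ALIVE if it meets the dark contents in a sharp, smooth line. Write NOT ALIVE if the line is fuzzy or the cavity is vague. Write UNREADABLE for a poor photograph. Absent vessels are not evidence of death." This step matters most. The line holds during life and fades as the contents break down.

3. Use the pointed end for borderline eggs. A distinct shadow edge and even darkness each favor life. A large shadow alone does not, because decomposed yolk makes one too.

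4. Regard blur as inconclusive until about Day 12, since the boundary is still sharpening. Confirm that age against our hatched eggs.

5. For older blurred eggs, look back to Days 4–6. A growing, distinctly edged shadow indicates fertility, which separates dead embryos from infertile eggs.

6. Before the season, have interns score archived images blind, excluding the references. Calculate each person's fraction of living embryos called alive and dead embryos called dead, then kappa between people. Overall accuracy flatters scorers when most eggs live. Compare features by logistic regression on true status, accounting for scorer and repeated photographs of each egg. The evidence comes from a single facility, and the boundary is untested as a rule by itself.

7. Before discarding anything, ask the head keeper to recandle for halted growth, a shifting shadow, and fluid entering the air-cell area on gentle tilting. Interns will make mistakes and will often disagree.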